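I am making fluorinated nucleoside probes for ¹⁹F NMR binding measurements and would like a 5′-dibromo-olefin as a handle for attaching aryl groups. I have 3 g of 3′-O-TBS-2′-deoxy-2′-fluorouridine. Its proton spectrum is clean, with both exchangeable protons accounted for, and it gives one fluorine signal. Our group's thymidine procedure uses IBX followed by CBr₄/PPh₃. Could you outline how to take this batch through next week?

Protect the base before any of this meets IBX. With N3 free, the thymidine procedure can turn 2′-fluorouridine largely into a very polar product that neither heat nor time rescues, perhaps through reaction of uracil with the aldehyde. That behavior is known for the TBDPS ether. It is only probable for your TBS ether, so try everything on a small portion.

1. Mask the 5′-hydroxyl with dimethoxytrityl, or benzoyl chloride will esterify it.
2. Install the N3 benzoyl with 1.5 equivalents of benzoyl chloride and 1.8 of diisopropylethylamine in pyridine, allowing 3–4 hours at room temperature.
3. After workup, detritylate with 3% trichloroacetic acid and 3 equivalents of triethylsilane in dichloromethane. One hour is usual, but TBS is more acid-sensitive, so follow by TLC and wash promptly with bicarbonate.
4. Purify, then verify loss of the NH and a new carbonyl near 168–170 ppm.
5. Run your oxidation and olefination.

Provisionally expect to lose half in step 5. If polar material dominates, check whether the benzoyl survived before committing the rest.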